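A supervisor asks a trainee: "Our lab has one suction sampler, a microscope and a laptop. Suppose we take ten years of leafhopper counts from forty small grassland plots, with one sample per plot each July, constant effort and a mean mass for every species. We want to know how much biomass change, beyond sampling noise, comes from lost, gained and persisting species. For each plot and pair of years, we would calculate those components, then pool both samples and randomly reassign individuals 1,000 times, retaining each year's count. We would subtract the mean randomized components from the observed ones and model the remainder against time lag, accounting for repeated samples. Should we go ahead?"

Let's start with what the components add up to. Lost, gained and persisting species together account for the observed biomass change. Using fixed species masses ignores changes in individual size, but that is a reasonable limit on the question. Reusing years across pairs creates dependence, which we already plan to model.

Now we ask what the shuffle preserves. Each year keeps its count, and every reassigned individual has, on average, the pooled mean mass. The randomized components therefore sum, in expectation, to the difference in counts multiplied by that mean mass. With constant effort, however, a difference in counts is part of the biological signal.

Suppose we catch 400 leafhoppers in one year and 200 in a later year, because every species has halved. Biomass has really halved too. Yet each shuffle also deals out 400 and 200 from the same species mixture, reproducing both the decline among persisting species and the disappearance of rare ones. We subtract, obtain about zero for every component, and call a 50% collapse sampling noise. In general, our remainders sum only to the change associated with a shift in mean body mass. Modelling them against lag cannot recover what we have removed.

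We can fix this on the laptop. Equal effort means that, if nothing changed, each pooled individual would be equally likely to have been caught in either year. Assigning it by a fair coin lets the counts vary and makes the expected total change zero, while still estimating the apparent losses and gains caused by missing rare species. Patchiness will make real noise larger than this null allows, and one sample per plot cannot measure the excess. If patchiness is stable, though, it should mainly affect the intercept, so we should base our interpretation on trends with lag.

We should not go ahead as written, because the correction would erase real biomass change driven by abundance. We should run the analysis with coin-flip reassignment instead.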